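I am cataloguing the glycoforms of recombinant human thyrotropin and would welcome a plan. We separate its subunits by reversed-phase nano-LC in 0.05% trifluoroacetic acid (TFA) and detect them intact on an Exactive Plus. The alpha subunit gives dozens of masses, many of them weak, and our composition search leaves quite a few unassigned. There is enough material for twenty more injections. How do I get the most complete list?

Proteins sprayed from TFA often retain the acid, so one glycoform can appear at several masses 113.993 Da apart. This both weakens real peaks and creates false candidates.

Your most useful change is to enable All Ion Fragmentation at 10 eV. Expect roughly a tenfold drop in adducts and severalfold more signal. In-source collision-induced dissociation may remove none, even at 100 V, possibly because it transfers energy less effectively than the collision cell.

1. Run triplicates of your present method, then add All Ion Fragmentation, then also replace all TFA with 0.05% difluoroacetic acid (DFA). Diluting or blending TFA leaves adducts. Watch for subunit overlap with DFA.
2. Follow an abundant, a middling and a faint glycoform, summing three top isotopes over three top charge states. Reselect charges for DFA, which raises them by about one.
3. Divide satellite intensity by parent intensity, using offsets of n × 113.993/z for TFA or n × 96.002/z for DFA, for n = 1 to 3 and charge z.
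4. Keep the condition giving the most clean glycoform patterns above a fixed threshold in every replicate.

This advice rests on narrow evidence, so confirm that activation does not increase sialic acid loss (291.095 Da). Treat your assignments as proposed compositions.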